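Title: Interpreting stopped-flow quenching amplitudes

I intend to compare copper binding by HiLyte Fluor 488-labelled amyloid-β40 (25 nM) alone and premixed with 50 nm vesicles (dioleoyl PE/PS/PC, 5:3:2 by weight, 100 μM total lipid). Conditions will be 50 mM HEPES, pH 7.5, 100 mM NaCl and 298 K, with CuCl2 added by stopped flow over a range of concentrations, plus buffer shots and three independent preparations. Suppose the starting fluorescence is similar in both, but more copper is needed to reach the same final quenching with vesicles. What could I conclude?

Copper bound to amyloid-β quenches the nearby dye, so the final amplitude tracks peptide occupancy. Peptide stuck to vesicles could instead sense lipid-bound copper, but monomeric Aβ40 is negatively charged and associates weakly with fluid anionic bilayers at this pH and salt concentration. With only 100 μM lipid, most should remain free, consistent with the unchanged starting fluorescence.

You can conclude that the vesicles compete for copper, lowering the amount available to the peptide. They expose roughly 15 μM PS, about 600 times the peptide concentration, so even weaker lipid sites can compete effectively. The shift measures that copper buffering and does not imply that the peptide's intrinsic affinity has fallen.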